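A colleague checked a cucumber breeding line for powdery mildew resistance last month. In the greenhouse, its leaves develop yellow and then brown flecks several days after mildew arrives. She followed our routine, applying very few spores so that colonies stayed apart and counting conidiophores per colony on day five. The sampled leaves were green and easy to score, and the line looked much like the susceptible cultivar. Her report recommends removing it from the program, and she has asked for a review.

I would keep the line until it has been tested with a heavier inoculum and a later harvest. Powdery mildew needs living cells, so the flecking could accompany resistance that acts late. Sparse inoculation can delay and weaken that response, and her green leaves suggest that she scored before it began. More replicates under those conditions would have the same blind spot.

I suggest this repeat.

1. Inoculate the line and the susceptible cultivar together, at the same age, with about 100 conidia/mm². Check the dose on agar-coated coverslips among the plants, and keep some plants uninoculated.
2. Plan to harvest on day seven. These settings come from Arabidopsis, so run a cucumber pilot and move the harvest to about three days after flecks appear.
3. Sample at least ten leaves per line, each from a different plant. Photograph them, then stain with trypan blue.
4. Count mature conidiophores in five random fields of about 0.16 mm² per leaf. Include dead and empty fields, since skipping them would hide the effect.
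5. Divide each leaf's total by the area examined, here 0.8 mm². Colonies merge at this dose, so counts per colony are unusable. Treat plants as replicates and repeat the inoculation independently.
6. Run a parallel set at about 1 conidium/mm², measuring hyphal length through day four and conidiophores per colony on day five.
7. Measure green, yellow and brown leaf fractions from the photographs, and check that uninoculated plants have no flecks. Accept a negative result only if flecks appeared well before harvest.

Normal early growth followed by reduced sporulation would suggest late-acting resistance, although it would not prove that cell death causes it. To distinguish dose from timing, compare the lines per unit area at 1, 20 and 100 conidia/mm² on both days five and seven.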